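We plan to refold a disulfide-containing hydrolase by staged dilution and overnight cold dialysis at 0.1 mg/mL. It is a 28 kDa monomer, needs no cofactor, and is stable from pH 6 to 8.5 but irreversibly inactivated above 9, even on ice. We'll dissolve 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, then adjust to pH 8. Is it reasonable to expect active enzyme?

Crowding in the bag is the usual concern, but 0.1 mg/mL is comfortably low. What catches my eye is that you cancel a change made by an additive, which can sacrifice some of the additive's value. The free base raises this buffer to about pH 10–10.5, and for one chitinase that rise appears to help prevent aggregation. For such a protein, I'd compare untitrated and titrated baths.

To profit from a night in alkali, however, an enzyme has to survive it. Yours is permanently inactivated above pH 9, so the uncorrected bath has nothing to offer you. Many proteins refold well with arginine near pH 8, and that lies within your enzyme's stable range.

Active enzyme is a reasonable expectation, though only the assay will give the yield. Dissolve everything, titrate to pH 8 at the dialysis temperature, and proceed as planned.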